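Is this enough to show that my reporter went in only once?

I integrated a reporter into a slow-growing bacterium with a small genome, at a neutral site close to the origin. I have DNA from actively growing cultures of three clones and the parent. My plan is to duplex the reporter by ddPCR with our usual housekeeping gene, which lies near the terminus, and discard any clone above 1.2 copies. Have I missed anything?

Best answer: That cutoff could discard correct clones. Partly replicated chromosomes carry extra copies of origin-proximal DNA, so one insert can read roughly 1.3–1.7 against your reference. Slow growth does not protect you, because replication may be slow too. Duplex the reporter with a single-copy gene within about 10 kb, outside the homology arms and absent from the vector, and report reporter/neighbor. In parent cultures at the same growth stage, measure native site/neighbor to set your cutoff, and neighbor/housekeeping gene to see the positional bias. Its size varies, so trust those controls over published fork speeds.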